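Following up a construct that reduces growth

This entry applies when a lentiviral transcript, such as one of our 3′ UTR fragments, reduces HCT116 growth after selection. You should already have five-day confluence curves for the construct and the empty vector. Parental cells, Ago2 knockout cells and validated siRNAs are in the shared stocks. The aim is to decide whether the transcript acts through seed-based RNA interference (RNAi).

1. Express at least two known seed-acting shRNAs and a scrambled control, matching the transcript's vector, selection and timing. This is the essential step, because a transfected siRNA can lose its seed effect in an Ago2 knockout where expressed shRNAs remain active. Findings vary between labs, so include an siRNA to check for this in your own clones.

2. Confirm expression and compare every construct with its negative control within each genotype. Otherwise, poor expression or clonal growth differences could resemble rescue.

3. Interpret the shRNAs before the transcript. If they stop working in the knockout and the transcript does not, record evidence against RNAi. If they work or were omitted, record only that Ago2 is not required in these cells and RNAi is still possible. Persistence does not establish RNAi either, since another mechanism could be responsible.

4. If the shRNAs remain active, remove Ago1 and Ago3 too, repeat the controls, and measure Ago4. Seed repression does not require slicing, so even a triple knockout may support it.

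5. Repeat in a second cell line, because dependence on Ago2 differs among backgrounds.

6. Capture all four Argonautes with the TNRC6-derived T6B peptide and sequence the bound small RNAs, including an empty-vector sample. Divide transcript-derived reads of 18–25 nucleotides by all reads. Extract their seeds at positions 2–7 and test abundant species as siRNAs, because loading alone does not show activity.

7. Where seed-toxicity scores exist, compare enriched and depleted endogenous RNAs. This wider pool may track the phenotype when transcript seeds do not, although the link is only correlative.

8. Never use Drosha or Dicer knockouts as RNAi-null cells. Fragments can load without either enzyme, and seed effects can strengthen, probably because fewer miRNAs compete.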